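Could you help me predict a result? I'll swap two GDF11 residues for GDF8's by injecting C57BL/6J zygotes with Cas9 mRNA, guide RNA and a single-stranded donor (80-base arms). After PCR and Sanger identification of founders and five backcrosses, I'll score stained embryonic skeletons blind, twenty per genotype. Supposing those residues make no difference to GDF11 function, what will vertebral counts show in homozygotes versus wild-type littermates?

Homozygotes and their wild-type littermates share mothers, genetic background and staining conditions, but they differ in everything that travels with the edited allele. If the two residues are neutral, a skeletal difference would have to come from such a passenger change.

Unlinked off-target mutations or donor insertions are unlikely to supply one. Editing and backcrossing in C57BL/6J introduces no foreign strain segment, five backcrosses leave any given unlinked change only about a 3% chance of persisting along a lineage, and a survivor would segregate independently of Gdf11. A closely linked off-target change would persist, but would have to be both nearby and relevant to axial patterning, which is a remote combination.

A duplication, donor concatemer or deletion at Gdf11 itself deserves more thought, because backcrossing would not remove it and a short PCR can miss it. Vertebral patterning is sensitive to Gdf11 dosage, so a disabled allele could add thoracic vertebrae and be mistaken for an effect of the substitutions. However, short single-stranded donors are less prone to concatemers than long double-stranded ones, and most local errors show up in Sanger reads. A large deletion hidden in a founder would segregate away from the correctly edited allele that is being followed by genotyping. The misleading allele would have to yield a clean edited sequence while also damaging the same gene copy, which is possible but uncommon. It would be worth investigating if an unexpected phenotype appeared, but it does not alter the prediction.

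Homozygotes should therefore match their wild-type littermates, typically with seven cervical, thirteen thoracic and six lumbar vertebrae, and thirteen rib pairs. Some embryos may have five lumbar vertebrae or a transitional lumbosacral element, as occurs in this background, but at similar frequencies in both genotypes.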